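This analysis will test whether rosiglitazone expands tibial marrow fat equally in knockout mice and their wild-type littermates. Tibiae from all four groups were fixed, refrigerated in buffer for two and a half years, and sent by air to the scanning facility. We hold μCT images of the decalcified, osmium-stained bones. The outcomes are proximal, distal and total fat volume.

Bones handled this way may rupture proximally and lose marrow, so thresholding them all could conceal a genotype difference. Distal fat is spared and cannot validate a specimen. Before contouring, a blinded reader will therefore score cross-sections for split cortex with missing or escaping marrow. We will compare ruptured and intact bones by region within sex, genotype and treatment. Primary proximal and total results will use intact bones only. Undamaged distal regions will be retained if that comparison shows agreement. Groups lacking intact bones will yield only lower bounds for proximal and total fat.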